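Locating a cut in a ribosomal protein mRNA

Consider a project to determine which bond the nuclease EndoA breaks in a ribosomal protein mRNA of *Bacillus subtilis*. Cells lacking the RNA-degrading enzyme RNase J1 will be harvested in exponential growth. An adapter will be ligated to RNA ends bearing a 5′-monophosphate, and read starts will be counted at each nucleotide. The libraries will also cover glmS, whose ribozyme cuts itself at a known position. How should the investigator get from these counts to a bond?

The tallest peak is a poor guide to the bond in this experiment. EndoA and the glmS ribozyme leave 5′-hydroxyls, which the ligation cannot capture. Call the first nucleotide after the cut +1. In *B. subtilis* lacking RNase J1, there is essentially no signal at +1 and a clear peak at +3. Trimming by an unidentified activity is the likely explanation. Some EndoA peaks are displaced by four or more nucleotides, depending on the downstream bases, so automatic subtraction is unsafe.

1. Compare +1 with +3 at glmS and at expressed EndoA recognition sites. Require a peak to exceed 10 reads per million coding-sequence reads and 7.5 times the local background. For background, take the downstream 50 nucleotides, skipping the nearest two, and calculate their 90% winsorized mean, which caps extreme counts before averaging.

2. Where +1 dominates, apply no correction. Where no peak appears, the check is uninformative, so test expression and cleavage in the next step. Where +3 or a later position dominates, locate the cut independently.

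3. Perform end-enriched RNA sequencing (Rend-seq), fragmenting for 25 seconds and selecting fragments of 15–45 nucleotides. It captures 5′ ends by cDNA circularization and recovers the missing +1. It can show shifted ends too, and cannot by itself identify end chemistry.

4. Confirm the position by mapping the upstream fragment's 3′ end, which stays at the cut. Use Rend-seq, including T4 polynucleotide kinase dephosphorylation, in a strain lacking PNPase, RNase R, RNase PH and YhaM. Both this strain and RNase J1 mutants show EndoA cleavage not seen in wild type, so name the strains when reporting the site.

If Rend-seq is unavailable, first try phosphorylating the RNA before ligation, and verify that this restores +1 at glmS before relying on it. Otherwise, assign the bond that lies between the upstream 3′ end and the abutting Rend-seq 5′ end.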